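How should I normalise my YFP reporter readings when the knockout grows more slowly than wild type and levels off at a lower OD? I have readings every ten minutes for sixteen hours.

Divide background-corrected YFP by blank-corrected OD, and compare the strains at matched OD during exponential growth. Matching by time would compare cells in different physiological states.

First subtract the medium blank from both channels. Then subtract autofluorescence at the same OD, ideally using each strain without the reporter. Plot corrected YFP against OD for each well, and fit the slope over a window where both strains grow exponentially, well below the knockout's plateau. That gives one value per well, which you can average within each of at least three biological replicates.

The catch is that YFP is stable and cleared mainly by dilution, so a strain growing half as fast can look twice as bright with the same synthesis rate. Multiply each slope by that well's specific growth rate, taken from ln(OD) against time in the same window, to get YFP production per OD per hour. Report both numbers alongside the growth rates.

If expression changes over the run, smooth over five to seven readings and plot the rate of YFP increase divided by OD. For stationary phase, align the curves to when each strain leaves exponential growth, and avoid relying on the sixteen-hour endpoint.

A constitutive YFP control in both backgrounds will show whether any difference is specific to your reporter or a general consequence of slow growth.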